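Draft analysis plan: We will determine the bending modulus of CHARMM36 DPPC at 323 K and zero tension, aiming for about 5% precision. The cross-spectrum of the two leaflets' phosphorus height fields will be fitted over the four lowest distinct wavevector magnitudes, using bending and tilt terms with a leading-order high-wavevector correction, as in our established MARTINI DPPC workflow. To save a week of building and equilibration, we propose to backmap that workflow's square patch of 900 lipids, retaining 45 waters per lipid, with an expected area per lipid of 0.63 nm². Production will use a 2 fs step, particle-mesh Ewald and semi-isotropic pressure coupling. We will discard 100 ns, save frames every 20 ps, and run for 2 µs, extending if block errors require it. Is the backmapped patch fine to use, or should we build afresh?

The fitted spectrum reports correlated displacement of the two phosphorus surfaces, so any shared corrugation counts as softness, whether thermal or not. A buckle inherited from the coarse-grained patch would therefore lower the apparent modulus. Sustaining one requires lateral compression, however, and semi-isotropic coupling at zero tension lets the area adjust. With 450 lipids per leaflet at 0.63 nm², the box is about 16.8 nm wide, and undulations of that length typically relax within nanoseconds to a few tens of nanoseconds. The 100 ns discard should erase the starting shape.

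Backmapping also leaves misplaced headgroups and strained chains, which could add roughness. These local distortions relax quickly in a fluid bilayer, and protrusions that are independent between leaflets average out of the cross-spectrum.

That cancellation also limits the method, because the signal vanishes wherever the leaflets as a whole move independently. The cross-spectrum equals the power in their shared motion minus the power in their opposed motion. The four fitted magnitudes are about 0.37, 0.53, 0.75 and 0.83 nm⁻¹, and pure bending power falls 25-fold across that span, so thickness fluctuations that are negligible at the first could rival the undulations at the last.

Whether they do cannot be calculated from anything in the plan. It is a property of the force field, found by running it. MARTINI DPPC leaflets stay coupled to roughly 1.1 nm⁻¹, whereas CHARMM36 leaflets decouple at roughly 0.8 nm⁻¹. The fourth point would thus sit where the signal disappears, with the third too close for comfort, leaving too few reliable points for a three-parameter fit. Neither equilibration nor longer sampling changes that.

The patch should be built afresh with about 1,800 lipids and 45 waters per lipid. Its 24 nm side places all four magnitudes between about 0.26 and 0.59 nm⁻¹. The decoupling wavevector should be left free in the correction term, with a check that every fitted point lies below about 90% of it. The planned 2 µs, extended according to block errors, then makes 5% a reasonable target.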